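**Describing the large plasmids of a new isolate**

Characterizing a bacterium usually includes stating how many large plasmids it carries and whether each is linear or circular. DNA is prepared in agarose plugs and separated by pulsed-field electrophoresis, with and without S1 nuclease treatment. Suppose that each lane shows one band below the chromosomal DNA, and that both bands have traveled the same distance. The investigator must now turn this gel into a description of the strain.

The gel supports only "at least one plasmid of this size, possibly linear." Linear plasmids migrate without treatment, whereas a large circle can remain in the well until S1 opens it. If their lengths are similar, the opened circle joins the existing band, and two plasmids look like one. Extra brightness after S1 is only a hint, since loading and copy number also affect intensity.

To establish the count, sequence the genome and investigate every unplaced contig, especially those with replication genes. Test candidate circles by outward PCR and sequence the junctions. Then make a probe unique to each replicon, check for cross-hybridization, and blot both lanes **with the wells included**. A retained circle marks the well before S1 and the band afterward. A linear plasmid marks the band in both lanes.

Some circles also band untreated, so test topology separately. Cut once, well away from any putative ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones, although one probe may detect only one. State an exact count once every replicon is reconciled with the gel.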